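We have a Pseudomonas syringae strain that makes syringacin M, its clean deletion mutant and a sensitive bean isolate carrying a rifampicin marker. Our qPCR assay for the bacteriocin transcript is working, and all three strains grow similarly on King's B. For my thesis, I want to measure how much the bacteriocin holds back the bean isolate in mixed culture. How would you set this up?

The usual choice is SOS induction with mitomycin C or UV, but this can give a false negative. Even when transcription rises strongly, syringacin M probably stays inside the cells, since it has no known dedicated lysis gene. Drying an established mixture releases it, and suppression emerges as the survivors regrow.

Adjust washed cultures to OD600 0.01 and mix the bean isolate 1:1 with the producer and, separately, the mutant. Spot 5 µL onto 6 mm filter discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, put the discs in an empty, open dish inside a sealed box containing saturated MgCl₂ for four hours at room temperature. Leave controls of both mixtures undried. Move the discs, without rinsing, to fresh overlay plates at 28°C, and count selectively 48 hours after spotting.

Report log10(bean isolate CFU with mutant / bean isolate CFU with producer). Expect about zero without drying and a positive value after drying and regrowth. The evidence covers only one strain pair, so run a pilot with yours.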